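Auxin degrons let yeast researchers destroy a tagged protein on command, through an added receptor. Very strong receptor expression can leave more protein than moderate expression, possibly because surplus receptors bind target and disposal machinery separately instead of joining them.

Similarly, certain peptide fibres polymerise under light to reinforce gels. Suppressing their charge forces stronger assembly but can reduce polymerisation, probably by spoiling the packing. In both, useful output peaks before the drive does.

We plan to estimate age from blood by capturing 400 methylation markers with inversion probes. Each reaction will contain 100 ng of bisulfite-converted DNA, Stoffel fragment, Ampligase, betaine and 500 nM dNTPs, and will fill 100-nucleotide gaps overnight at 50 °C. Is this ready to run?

One input has been set without comparison, and strong drive can favour unproductive outcomes. Here dNTPs correspond to receptor or assembly strength, and insert-containing circles to useful output. At 500 nM, empty and chimeric products can dominate, for unconfirmed reasons, costing us age markers. More dNTP can mean fewer inserts, although laboratories' results are mixed, so check first.

1. Start at 5–50 nM, whatever the polymerase's Km suggests, and fill for 16 hours at 50 °C.
2. Sequence a pilot at 5, 50 and 500 nM.
3. Among conditions with high insert fractions, choose the one covering most targets.
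4. Allow for only about half of an unbalanced panel being usable.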